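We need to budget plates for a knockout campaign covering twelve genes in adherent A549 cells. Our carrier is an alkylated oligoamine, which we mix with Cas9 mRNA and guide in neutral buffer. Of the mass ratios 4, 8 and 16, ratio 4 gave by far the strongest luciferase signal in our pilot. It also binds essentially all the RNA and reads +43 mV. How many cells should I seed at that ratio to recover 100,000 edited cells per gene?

The usual approach is to budget around the brightest condition and assume that its low polymer dose will spare the cells. However, dispersal can take more polymer than binding does. Ratio 4 may contain aggregates that settle onto the monolayer, raising both expression and cell death, even at +43 mV.

First measure diameter at all three ratios after your real complexation time, and again in medium. If ratio 4 is micron-sized, prepare the same composition at pH 5.4 and test it beside buffer-only and polymer-only wells. Aggregation is implicated if size drops and survival improves. Acidic mixing can reduce editing, so look first to ratios 8 and 16 for production.

Next, measure editing directly with the dispersed, well-tolerated preparations, since a severalfold luciferase advantage may buy little extra editing. The number to seed is 100,000 divided by the product of the edited fraction and the live cells recovered per cell seeded. This behavior is documented for few systems, so take both quantities from your own pilot and allow extra for weaker guides.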